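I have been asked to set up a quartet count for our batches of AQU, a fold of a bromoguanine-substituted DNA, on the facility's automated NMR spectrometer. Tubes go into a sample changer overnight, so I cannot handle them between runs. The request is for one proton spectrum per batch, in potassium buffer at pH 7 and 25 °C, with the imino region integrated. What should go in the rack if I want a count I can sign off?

One neutral tube will give me the wrong answer. AQU has an outer quartet capped by four loop cytosines, and that quartet's imino signal disappears between about pH 6.5 and 8. A good batch would read as three quartets when it has four. I can't rely on a cold run, because the loops still move at −10 °C. I need a pH series, which on this instrument means several tubes from one folded stock.

First I'll fold the stock at pH 5.8 in 20 mM potassium phosphate and 30 mM KCl, heating to 90 °C and cooling to 0 °C within minutes. That should make it roughly four-fifths AQU.

Next I'll bring the stock to pH 7 and fill a tube, then acidify the rest in steps, filling tubes at pH 6, 5 and 4. None of them gets annealed again. This matters most, since reannealing would change the conformer mixture and spoil the comparison. All four will run at 25 °C with identical settings.

I'll read the aromatic region before integrating. Existing H8 peaks may move or sharpen without any change of fold, but a new set would suggest refolding, and I couldn't carry that tube's count back to pH 7. What I expect is the same fold in the same proportion, with more imino area in acid.

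Acid can bring out loop or tail iminos too, so I'll confirm once that the added signal belongs to a quartet, using H1–H8 NOEs assigned with residue-specific nitrogen-15 and carbon-13 labels.

The four recovered iminos overlap, so counting peaks won't work. Within each tube I'll measure A, the total Hoogsteen imino area of AQU with other species excluded, and a, the area of one resolved AQU imino. I'll sign off on A/(4a) from the tube where the fold is intact and its imino signal is fullest.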